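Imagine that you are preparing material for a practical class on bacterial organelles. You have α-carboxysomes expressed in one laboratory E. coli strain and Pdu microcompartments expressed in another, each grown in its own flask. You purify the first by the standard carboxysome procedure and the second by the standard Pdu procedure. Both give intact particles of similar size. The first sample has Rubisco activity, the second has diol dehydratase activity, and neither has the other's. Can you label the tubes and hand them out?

Yes, you can, and I want you to see why. Ask first what the cells were able to make. If a single strain had been producing both compartments, one tube containing only Rubisco would tell you little about what else those cells had packaged. Each purification can bring down its own population and miss the other, however alike they look. For that strain, you would divide the culture before lysis, follow both protocols as written, and test each product for both enzymes.

Now look at our flasks. Each holds a strain making one kind of compartment, and each was processed by the procedure meant for that kind. There is no second population in either culture for the purification to overlook. Splitting these cultures would double your work without changing what goes on the labels.

So we read the results in the ordinary way. One tube holds carboxysomes with active Rubisco, and the other holds Pdu compartments with active dehydratase. Record the protein concentrations and specific activities, make your aliquots, and give them to the class.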